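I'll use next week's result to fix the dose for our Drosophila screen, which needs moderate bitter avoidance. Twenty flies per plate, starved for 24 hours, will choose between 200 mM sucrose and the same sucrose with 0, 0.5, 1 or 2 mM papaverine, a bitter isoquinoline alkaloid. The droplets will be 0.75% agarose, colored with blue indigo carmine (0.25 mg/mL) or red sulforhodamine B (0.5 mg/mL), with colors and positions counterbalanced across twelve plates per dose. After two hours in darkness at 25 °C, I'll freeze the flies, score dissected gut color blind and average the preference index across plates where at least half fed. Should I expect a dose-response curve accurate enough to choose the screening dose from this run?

Gut color tells us which droplet a fly ate, and blind scoring after dissection should capture that well. Darkness and counterbalancing deal with visual, positional and simple dye preferences. Sampling also looks adequate: with ten to twenty feeders on each of twelve plates, an index running from minus one to one has a standard error of roughly 0.06 to 0.09, somewhat more with plate variation. Strong sucrose and hunger may blunt avoidance, but equal sugar is available without papaverine, and any blunting belongs to the conditions we want to calibrate.

To turn those choices into a dose curve, though, we need the dissolved papaverine to match what we added. Papaverine is a bulky aromatic base with a pKa near 6.4, so much of it is positively charged in mildly acidic, unbuffered agarose. Both dyes are aromatic sulfonate anions, a class that can form poorly soluble salts with alkaloid cations. Is there enough dye to matter? Indigo carmine comes to about 0.54 mM with two charges per molecule, enough to pair with roughly 1.1 mM papaverine. Sulforhodamine B comes to about 0.9 mM with one net charge. Either could in principle remove a large share of our doses.

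Those figures give capacity, and they cannot tell us how much will actually precipitate. If it does, both bitterness and color could weaken, with fine particles hidden in the gel. Swapping colors would merely average two altered doses, and the zero-dose plates would look perfectly normal.

We should not yet count on an accurate curve. Precipitation is a credible risk, though far from certain. This week, let us mix each dose with each dye in sucrose without agarose, reproduce the warming and two-hour wait, then spin and check for pellets and lost supernatant color against single-compound controls. If everything stays dissolved, we run as designed, and otherwise we replace the affected dye before fixing the dose.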